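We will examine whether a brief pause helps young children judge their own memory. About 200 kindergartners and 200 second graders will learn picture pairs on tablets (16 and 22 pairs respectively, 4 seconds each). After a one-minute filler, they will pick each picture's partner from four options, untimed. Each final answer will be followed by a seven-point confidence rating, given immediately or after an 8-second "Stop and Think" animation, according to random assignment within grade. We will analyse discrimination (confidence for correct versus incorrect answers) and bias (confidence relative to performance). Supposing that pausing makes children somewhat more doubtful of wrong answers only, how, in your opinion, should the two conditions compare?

I start with the order of events. The child commits to an answer before the pause, so the animation cannot change that choice. If it lowers confidence only after errors, confidence in correct answers stays put, the gap between correct and incorrect answers widens, and average confidence falls.

Could accuracy differ anyway? The pauses add roughly two minutes to the kindergartners' test and three to the second graders', so later pairs must be remembered for longer. To upset the bias comparison, that would have to lower accuracy about as much as the pause lowers overall confidence. I expect little extra forgetting over that interval in recognition of picture pairs, especially after a filler, and the accuracy scores will show whether I am right.

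I also wonder whether there will be enough errors for the effect to show. A child with perfect recognition has no discrimination score and nothing to become doubtful about. But with 16 or 22 pairs seen for only four seconds each, and four options at test, I expect most children to make several errors. The error rate should set the size of the bias effect without changing its direction. As a rough illustration, if wrong answers lose half a scale point and 40% of answers are wrong, discrimination rises by half a point while mean confidence falls by only 0.2 points.

So I expect the pause group to show better discrimination, through lower confidence in wrong answers, with similar confidence in correct answers and similar accuracy. Its bias should also be slightly lower, which means less overconfidence if these children are overconfident, as is usual at their age. The bias difference will be smaller and may be harder to detect than the discrimination difference. I expect the same direction in both grades.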